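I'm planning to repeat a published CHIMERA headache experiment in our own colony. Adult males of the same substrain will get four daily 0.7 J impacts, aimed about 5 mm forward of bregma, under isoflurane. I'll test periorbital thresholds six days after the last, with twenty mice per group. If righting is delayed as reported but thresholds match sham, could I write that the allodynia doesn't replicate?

The first objection to a negative replication is usually genetic background, and you've matched the substrain.

You would, though, be treating equal input and an equal immediate reaction as proof of the same treatment. Those can agree while a later, more selective effect differs, because it depends on the place receiving the input. Your righting data would establish loss of consciousness, but the forward aim could leave trigeminal sensitivity barely altered. You might end up disputing a sound finding with a result that is entirely compatible with it.

So no, you could claim only that you detected no allodynia at that site on that day. Under this regimen, bregma hits produce it and hits about 5 mm forward give near-sham thresholds, while righting fails to distinguish them. Support for this is still narrow, but it predicts exactly your supposed result.

Add a positive-control group struck over bregma at 0.7 J, positioned by external landmarks and verified with an inked piston. Report the difference between sites with its confidence interval. You would have grounds to question replication if verified bregma impacts also failed, with an interval tight enough to exclude the published drop.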